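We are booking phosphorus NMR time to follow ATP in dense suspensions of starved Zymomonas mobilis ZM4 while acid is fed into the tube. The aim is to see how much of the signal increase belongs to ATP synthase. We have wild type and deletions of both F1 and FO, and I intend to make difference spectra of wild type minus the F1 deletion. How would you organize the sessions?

Book a glucose run beside the acid run for all three strains, and drop the between-strain subtraction. Starve the suspensions identically, for which three hours at 30 °C is workable, and pulse matched portions. Calibrate the ATP signal so that you can compare absolute amounts per biomass before and after each addition. A mutant whose ATP climbs less on glucose, and to a lower level than wild type, is flagged as an impaired blank.

Your difference spectrum would assume that removing F1 leaves other ATP production intact. Yet that deletion, besides being unresponsive to acid, shows just a weak fold increase with glucose, which makes ATP through glycolysis. The FO deletion has a roughly normal fold increase with glucose and still responds to acid. That acid response is unexplained, so subtracting it could mislead as well.

This behavior is known for ZM4 starved in phosphate buffer with magnesium, and dense NMR suspensions may differ, so do the glucose runs at your actual density and in your actual buffer. Present each strain's spectra separately, and report an increase that requires F1 as consistent with synthase activity, without apportioning it.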